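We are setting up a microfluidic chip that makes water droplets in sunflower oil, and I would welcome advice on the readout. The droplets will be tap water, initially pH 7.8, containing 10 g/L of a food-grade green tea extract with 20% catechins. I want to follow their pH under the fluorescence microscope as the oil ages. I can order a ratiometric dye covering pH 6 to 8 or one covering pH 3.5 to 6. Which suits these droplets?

A commercial tea extract can be much more acidic than its catechins, possibly because acid is included to keep them stable. At your concentration, the droplets could well start near pH 4, making the lower-range dye the likely choice. Working from a catechin pKa near 8 overlooks most of the powder and could leave you with a dye stuck at the end of its range.

Before ordering, ask the supplier about acidulants, carriers and solution pH. Then make up 10 g/L of your lot in the water that feeds the chip and measure it with a glass electrode. Your concentration already refers to the water, so the oil flow needs no correction. Let this reading decide the purchase, since my figure reflects only one product, and other brands or strongly alkaline water may fall much less.

Calibrate the dye with extract present, because tea components can disturb fluorescence. Finally, collect and separate some emulsion, and check its water with the electrode at room temperature beside water from extract-free droplets.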